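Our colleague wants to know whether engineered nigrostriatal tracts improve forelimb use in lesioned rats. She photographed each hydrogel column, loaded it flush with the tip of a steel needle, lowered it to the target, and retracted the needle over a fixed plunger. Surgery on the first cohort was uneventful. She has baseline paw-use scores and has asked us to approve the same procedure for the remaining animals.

Revise the delivery first, because a negative behavioural result could mean that no intact tract was ever implanted. Descending with an open tip lets brain press into the needle, and a flush-loaded graft is squeezed between that tissue and the plunger. Uneventful surgery does not exclude this.

She should enclose the loaded needle in a sterile, close-fitting polyurethane sleeve, heat-sealed at the bottom. The seal needs trimming to 0.5 mm and three longitudinal slits, followed by gel testing for secure entry and easy tearing. After opening the dura and reaching depth, she should fix the needle, pull the sleeve up until it splits, and remove both while a separate arm holds the plunger.

Evidence for the sleeve is slight, so a few rats should be examined immediately. Immunolabelled, cleared 2 mm slabs should show distinct cell body zones and full-length axons matching her photographs. Controls need the same sleeve because it widens the wound. Analyse the first cohort separately, and check endpoint anatomy too, since intact tracts may later degenerate.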